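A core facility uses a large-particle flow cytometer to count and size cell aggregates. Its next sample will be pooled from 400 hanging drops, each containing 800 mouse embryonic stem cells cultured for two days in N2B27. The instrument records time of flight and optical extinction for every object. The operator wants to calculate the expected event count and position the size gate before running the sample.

Each aggregate reaching the detector produces an event. Serum/LIF drops contribute one apiece, but N2B27 drops typically contribute several of differing sizes. With k aggregates per drop and recovered fraction r, expected events equal 400kr.

Sharing a drop's cell volume equally multiplies diameter by k^(-1/3), and unequal sharing broadens the distribution. A narrow gate around an 800-cell aggregate therefore rejects real material.

Because k is poorly established, measure it in photographs of ten unpooled drops. Open the gate to include the smallest aggregates seen, and investigate totals well below 400kr.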